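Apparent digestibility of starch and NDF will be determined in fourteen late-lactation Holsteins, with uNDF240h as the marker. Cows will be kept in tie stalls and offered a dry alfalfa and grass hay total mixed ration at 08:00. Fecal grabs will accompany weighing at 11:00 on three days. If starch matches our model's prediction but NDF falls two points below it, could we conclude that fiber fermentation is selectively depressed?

Review: The argument compares whole-day predictions with a snapshot always taken at the same time. Where composition shifts over the day, a snapshot can be consistently misleading. It needn't mislead equally for every constituent, so agreement on one doesn't vouch for another.

Your snapshot comes three hours after feeding. Fecal marker tends to be low then, probably because meals and rumination pass digesta along irregularly, and this pulls calculated NDF digestibility down by perhaps one to three points. Starch digestibility has shown no detectable timing effect, although the evidence is thin. Normal starch with slightly poor fiber is therefore what the schedule alone could give you, and you might reformulate a sound ration.

When a dry ration is delivered once each morning, uNDF240h and the resulting fiber digestibility tend to run lowest over the first four hours and near their highest at about twelve. Please separate collection from weighing and do it at 16:00, eight hours after delivery, on all three days. Averaging samples from 20:00 and the next 08:00 feeding is the other good option. Either should come closer to the daily mean, and I would investigate fiber fermentation only if the shortfall persists on one of those schedules.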